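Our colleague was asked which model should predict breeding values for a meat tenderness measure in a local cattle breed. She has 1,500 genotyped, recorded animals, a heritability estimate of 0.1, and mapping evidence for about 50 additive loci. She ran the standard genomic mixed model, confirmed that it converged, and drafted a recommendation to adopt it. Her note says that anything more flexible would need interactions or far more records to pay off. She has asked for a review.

The fit is a sound baseline, but the recommendation is premature. With roughly 50 QTL, a tuned random forest can outperform GBLUP on an entirely additive trait. The limited records and low heritability she cites actually favour that outcome. The likely reason is that several loci dominate the variance, and trees can single them out while GBLUP shrinks all markers under one prior.

Her note should turn on QTL number. Forests lose accuracy as loci become more numerous, GBLUP is largely indifferent, and the modest lead may disappear by 100.

I would ask her to simulate this breed at 50, 100 and 5,000 QTL, set tuning parameters on a spare replicate, and give both models the same 20 datasets. She should correlate later-generation predictions with true values, present paired differences with standard errors, and weight her conclusion towards scenarios whose top regions resemble the mapped ones. This also tests thresholds that so far rest on one design.

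Even a forest win would leave Bayesian variable selection to be tried before calling any model best.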